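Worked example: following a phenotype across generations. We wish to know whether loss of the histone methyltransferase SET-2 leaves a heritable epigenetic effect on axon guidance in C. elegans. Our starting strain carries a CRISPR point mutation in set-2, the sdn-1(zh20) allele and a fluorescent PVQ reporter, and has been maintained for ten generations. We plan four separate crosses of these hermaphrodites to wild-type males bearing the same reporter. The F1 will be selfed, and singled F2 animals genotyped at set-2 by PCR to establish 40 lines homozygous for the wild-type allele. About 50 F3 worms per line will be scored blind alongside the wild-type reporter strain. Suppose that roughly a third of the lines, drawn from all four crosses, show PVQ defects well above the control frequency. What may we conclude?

Suppose we announce epigenetic inheritance and turn out to be wrong. What could have slipped past us? Our PCR establishes that set-2 is wild type, and our reference establishes the reporter's baseline, but neither tells us what else the descendants inherited.

An unknown mutation acquired during editing or ten generations of maintenance is possible, although it would have to affect PVQ strongly. We have a much likelier candidate already written in the genotype. The sdn-1(zh20) allele removes syndecan function and causes PVQ guidance defects by itself, and we never genotype it after the cross.

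Let's follow it through. Because sdn-1 is on the X chromosome and set-2 is on chromosome III, they assort independently. Every F1 hermaphrodite is heterozygous for zh20. Among our 40 selected F2 founders, we expect about ten zh20 homozygotes, twenty heterozygotes and ten wild types. The homozygous lines will show the full sdn-1 defect frequency. In heterozygous lines, a quarter of the F3 will be homozygous, giving a smaller increase that will sometimes stand out in 50 worms.

Ten strongly affected lines plus a few heterozygous ones gives us roughly a third, so this effect is large enough to explain the entire result. Seeing it in all four crosses offers no protection, since every cross introduces the same allele.

We cannot conclude that SET-2 loss leaves a heritable epigenetic effect. The likeliest explanation is ordinary segregation of sdn-1(zh20). We should genotype all 40 lines for the deletion, expecting the strongest defects in homozygotes, and run the same cross from an sdn-1 strain with no history of set-2 mutation. Only an excess of defects between lines matched for sdn-1 genotype would support an ancestral set-2 effect, and we would then need backcrossing or an independent set-2 allele to exclude other background variants.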